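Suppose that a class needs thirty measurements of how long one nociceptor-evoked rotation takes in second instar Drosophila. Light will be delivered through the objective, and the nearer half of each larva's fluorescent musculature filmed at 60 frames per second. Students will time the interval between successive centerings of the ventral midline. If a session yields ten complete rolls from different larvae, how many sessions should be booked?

Stimulating and watching from the same side can make a sample lopsided, since an oriented response keeps presenting one aspect to the camera. That is likely here. Larvae roll toward the side whose nociceptors are stimulated, and some 80% of these films should show muscles contracting into the bend, probably because the light acts more strongly on the near side. A project on relaxation would need about six rolls for every useful film.

For the imbalance to matter, though, the measurement must depend on which phase is visible. The contracting and relaxing sides belong to one body and complete a turn together, so either view gives the same duration. Every complete roll counts. Book three sessions, keep the nociceptor trigger, and divide each frame count between centerings by 60 to obtain seconds.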